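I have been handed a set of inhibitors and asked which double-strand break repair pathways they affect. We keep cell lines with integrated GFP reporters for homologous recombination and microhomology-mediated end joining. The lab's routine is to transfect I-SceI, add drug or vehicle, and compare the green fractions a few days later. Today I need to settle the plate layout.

Give every drug and vehicle condition a partner well without I-SceI, in both lines, at the same dose and for the same time. I need these because our routine credits all GFP to repair of the induced break. If a drug halves repair but contributes as much fluorescence as was lost, I will call it inactive in every replicate. Normalizing for transfection won't rescue me, and a known inhibitor can't reveal another drug's background.

I'll read the partner wells first. The evidence for this problem is slim, and my drugs may all be clean, in which case the routine will do. If background climbs appreciably beside the induced signal, I'll record that result as confounded. I can't rely on subtraction, since additivity is uncertain.

My fallback is non-replicating reporter plasmids cut beforehand. I'll pretreat for about two hours, transfect, and read at 24 hours, dividing the transfection-normalized cut signal by its intact-plasmid counterpart for each treatment. A decrease would support chromosomal inhibition without proving it, as chromatin, replication, and exposure all differ.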